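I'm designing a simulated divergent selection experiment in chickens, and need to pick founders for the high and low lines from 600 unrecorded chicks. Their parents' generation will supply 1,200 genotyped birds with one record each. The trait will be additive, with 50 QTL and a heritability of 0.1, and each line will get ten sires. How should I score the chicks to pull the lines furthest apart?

Your trait has few causes hidden among many measured variables. In such problems, spreading the expected influence evenly forgoes a gain that is open to methods able to focus their attention.

GBLUP spreads it evenly over the markers, although several large loci are likely to account for much of the genetic difference among your chicks. Trees can focus near those loci, which probably accounts for their edge. For a fixed proportion selected, divergence grows with accuracy, so taking GBLUP for granted could start your lines closer together than necessary.

Try a tuned random forest, which can rank animals better than GBLUP on an additive trait with about 50 QTL. In livestock simulations, 1,000–2,000 records and a heritability of 0.1 favour that advantage. Tune on a spare replicate, then let both methods choose founders in the same 20 or so replicates. Compare their accuracies and the gaps in true breeding value between lines, using paired differences. Keep the forest if it leads, but only for this architecture, since extra QTL erode its accuracy and leave GBLUP's almost untouched.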